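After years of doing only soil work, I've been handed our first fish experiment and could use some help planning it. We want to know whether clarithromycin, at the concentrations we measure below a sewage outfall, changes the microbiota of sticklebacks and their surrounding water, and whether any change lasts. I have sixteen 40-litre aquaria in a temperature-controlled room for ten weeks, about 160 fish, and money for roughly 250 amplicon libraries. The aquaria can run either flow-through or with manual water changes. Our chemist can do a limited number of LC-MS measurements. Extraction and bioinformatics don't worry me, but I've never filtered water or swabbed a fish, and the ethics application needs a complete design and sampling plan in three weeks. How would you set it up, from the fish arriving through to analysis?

I'd run eight control and eight exposed tanks, randomly assigned, with ten fish each, since the tank is your replicate. Allow two weeks for acclimation, four for exposure and four for recovery, quarantining beforehand if possible.

Use dechlorinated flow-through water at about 15 °C, with aeration, shelter and two turnovers daily, pumping in the outfall concentration. Renewing half the water every other day is simpler if you lack dosing pumps, but gives less stable exposure. Match any solvent in controls and carbon-treat the effluent. Prioritise LC-MS for early and late exposure, a control and washout.

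Sample water at baseline, exposure days 7 and 28, and recovery days 7 and 28 (80 libraries). Collect on exposure day 28 before stopping the dose, since a low-dose shift in water may take two weeks to show and fade within a week of washout. Before feeding, filter 500 mL through 0.22 µm membranes. Take skin swabs at baseline and both endpoints, pooling three fish per tank (48), with ten strokes along one flank. At each endpoint, euthanise those three with buffered MS-222 and dissect their guts (96). Freeze everything at −80 °C. That leaves 26 libraries for blanks, mocks and repeats. Practise on spare fish first, because swabs yield little DNA.

Analyse treatment by time in mixed models with tank as a random effect, and permute whole tanks in PERMANOVA. Judge recovery separately for water, skin and gut against same-day controls, because fish may stay altered after the water looks normal. For ethics, include a tank-level power calculation, daily welfare checks, ammonia and nitrite monitoring, and humane endpoints agreed with your vet.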